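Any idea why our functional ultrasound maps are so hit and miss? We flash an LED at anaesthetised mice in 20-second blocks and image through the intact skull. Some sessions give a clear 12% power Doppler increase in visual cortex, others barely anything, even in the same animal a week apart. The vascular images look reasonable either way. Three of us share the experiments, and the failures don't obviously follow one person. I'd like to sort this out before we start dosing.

I'd suspect anaesthetic state first. Depth, time since induction and CO2 retention can all change the response severalfold while leaving the vascular image looking fine. Work through these in order:

1. Standardise the anaesthesia. Isoflurane above roughly 1.5% can blunt responses, and ketamine mixtures drift as they wear off. With vet approval, try a steady 1% isoflurane, or medetomidine (about 0.05 mg/kg subcutaneously, then 0.1 mg/kg/h) with 0.5% isoflurane, starting recordings a fixed 30 to 40 minutes after induction or the bolus.
2. Control the physiology. Hold 37°C from induction, use the same gas mixture, and log breathing rate and oxygen saturation.
3. Check the eyes. Use a thin layer of clear lubricant, look for lens clouding, and fix LED position, room lighting and dark adaptation time.
4. Reproduce the imaging plane. Register to each mouse's best session and use bubble-free gel, since a small offset can lose the response.

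First, compare good and bad sessions for dose, preparation time and temperature. Check for chlorprothixene premedication too, as it can suppress arteriole dilation. These drug effects vary between labs, so test any change in the same mice. When a session next fails, stroke the whiskers while imaging barrel cortex. A good response there implicates the eyes, LED or plane, while failure of both implicates anaesthesia or physiology.

Before dosing, get three or four mice responding consistently across two sessions each, and set a pre-dose inclusion threshold. If they still vary, switch to habituated, awake, head-fixed mice.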